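# Surface erosion and implant colonization in cartilage explants

## When controls look better at recruitment

In adult bovine cartilage discs holding cell-free bacterial nanocellulose, expect scores for articular surface erosion and cells on the implant to rise together over two to eight weeks of unloaded culture in 5% serum. Expect both to be lower with 10 ng/ml TGF-β1. Ranking treatments by implant cells alone can therefore favor the more eroded controls. This rests on a single run, and results differ between labs, so check your own material.

Erosion may release chondrocytes that then reach the implant, but this has not been shown. TGF-β1 could instead directly slow the movement or proliferation of outgrowing cells, including any from the cut edge. Crediting low counts to protection, or adjusting them for erosion, could therefore hide real inhibition.

## Scoring surface and implant together

Fix fresh discs as a baseline. One workable method uses 4 µm central paraffin sections that include the articular surface, stained with hematoxylin and eosin. Give each section two separate scores, blind to treatment.

| Score | Surface erosion | Implant cells |
|---|---|---|
| 0 | Smooth surface | None |
| 1 | Loss of the thin outer layer (lamina splendens) | 1–4 |
| 2 | Moderate superficial erosion | 5–19 |
| 3 | Complete surface loss | Confluent layer |

Keep raw counts for intermediate cases. Safranin O and collagen II staining stay strong despite erosion, so neither replaces the surface score. Scanning electron microscopy against fresh cartilage can confirm surface changes.

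Cells on the implant look fibroblast-like and stay out of the center of nanocellulose with 2–5 µm pores. Count interior cells separately, and stain for collagen I, a sign of fibrous tissue, before calling colonization repair.

## Checking whether counts follow erosion

Compare both scores across several animals, within each treatment and time point. If counts track erosion and cells trail from the surface, treat erosion as a likely confound. If counts are unrelated to erosion, or implants are colonized beside intact surfaces, examine cut-edge outgrowth and direct treatment effects. If erosion barely varies, use the default below.

## Deciding what counts mean

The pattern is not established for other protective factors, human cartilage or loaded culture. Counts alone are a reasonable comparison of colonization when surfaces are equally intact across groups.

By default, or if you cannot run the check, report both scores unadjusted, by treatment and time. When erosion differs between groups, do not rank recruitment by cell counts alone.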